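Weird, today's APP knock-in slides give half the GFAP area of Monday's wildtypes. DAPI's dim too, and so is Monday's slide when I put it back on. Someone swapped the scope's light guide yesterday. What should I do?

Suspect the light guide, since Monday's slide has dimmed too. Weaker excitation drops fine processes below a fixed threshold, shrinking GFAP area. Pause the comparison and check these in order:

- With the lamp off and cool, reseat both ends of the guide and remove tight bends.
- Check that lamp power, neutral density filters, diaphragms and camera settings match Monday's.
- Image a uniform fluorescent slide. Uneven illumination suggests the collimator needs aligning.
- If everything remains dim, confirm the guide's diameter and UV transmission, then try the old guide or another scope.

Use Monday's slide to judge recovery, choosing a neighboring field to avoid bleached areas. Then reimage both genotypes in one session with identical settings, rather than rescaling today's images. Meanwhile, keep the slides dark at 4°C.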